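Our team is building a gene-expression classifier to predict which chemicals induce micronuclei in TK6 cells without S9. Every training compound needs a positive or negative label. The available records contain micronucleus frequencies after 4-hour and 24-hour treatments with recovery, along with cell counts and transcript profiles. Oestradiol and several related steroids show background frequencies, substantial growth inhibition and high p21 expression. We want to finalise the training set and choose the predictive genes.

The natural first move is to label every flat response at adequate toxicity as negative. Consider, however, what generates that label.

Micronuclei require division. In a simple model, excess frequency is proportional to f × d, where f is the fraction of scored cells that divided during exposure and d is the chance of induced damage per division. A flat response can mean that either term is small. High p21 suggests arrest, and hence small f. Recovery adds no divisions under exposure, whereas longer treatment can. Oestradiol may thus be mislabelled, teaching the classifier that a genotoxicant's profile is harmless.

It follows that these labels must wait for a retest. Expose cells for 48 hours, wash, and harvest after 23 hours in 4.5 µg/mL cytochalasin B. Run both shorter schedules alongside, each with matched controls and concentrations reaching about 50% relative population doubling.

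Assign "positive" for a significant, concentration-related increase beyond historical limits on any valid schedule. Assign "negative" only when all three are valid and negative. Then select genes.

The model is tentative and rests on oestradiol, so let retesting decide each steroid's label. High p21 alone cannot.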